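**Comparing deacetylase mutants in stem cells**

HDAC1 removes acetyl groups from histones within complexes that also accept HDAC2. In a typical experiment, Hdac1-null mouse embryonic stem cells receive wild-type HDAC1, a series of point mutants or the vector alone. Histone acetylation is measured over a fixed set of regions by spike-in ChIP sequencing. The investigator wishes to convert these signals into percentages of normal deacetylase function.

The appropriate zero is a parallel rescue with catalytically dead HDAC1. HDAC2 tends to rise when HDAC1 is lost, and restoring even inactive protein may reverse that compensation. A vector-only baseline would then make partly functional mutants look too weak. For constructs with matched expression and normal assembly, calculate activity within each replicate as 100 × (A_dead − A_mutant)/(A_dead − A_WT), where A is normalized acetylation. Because the argument is extrapolated from sparse EZH2 evidence, blot HDAC2 in every arm and score the vector separately to see whether the baselines differ.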